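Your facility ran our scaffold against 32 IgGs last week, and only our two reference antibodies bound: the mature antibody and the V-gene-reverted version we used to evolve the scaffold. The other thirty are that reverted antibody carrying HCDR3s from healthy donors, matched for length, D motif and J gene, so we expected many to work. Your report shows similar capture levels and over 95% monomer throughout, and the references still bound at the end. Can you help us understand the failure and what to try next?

The likeliest explanation is that the scaffold has become specialized for your original HCDR3. Reverting the V gene leaves the mature loop intact, so both references share the one feature that all thirty negatives lack. Matching length, D motif and J gene doesn't preserve junctional contacts or loop shape. Similar capture, high monomer content and reference binding at the end argue strongly against a protein quality or run problem.

Some of the thirty may nevertheless bind below the detection limit. The quickest check is to rerun them against multimerized scaffold at about 100 to 500 nM, and monomer up to 20 to 50 µM if solubility allows, with an irrelevant IgG and an epitope-knockout scaffold. Any specific signal gives you a starting point for evolution.

A further possibility is that the search admitted unsuitable loops, with the motif in the wrong position or a poor fit to your fixed light chain. Check the alignment, then swap the junctions on either side of the D motif between the reference and three or four donor loops, in both directions. Rescue by reference junctions identifies the dependence, and single substitutions will narrow it down. If those residues also matter for binding the native antigen, tighten your search. If they matter only for the scaffold, engineer that dependence out.

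For the next library, diversify the scaffold around its HCDR3 contacts and select with any weak donor binders, starting with high avidity and alternating antibodies between rounds. Revisit early library pools, which may hold broader variants that you later discarded. If nothing binds, use the junction chimeras as stepping stones, removing mature residues a few at a time. In these, revert clearly templated D and J residues and give any ambiguous D-J position the commonest residue among matching junctions across your donors, so that you select toward what people usually make. That alone may not bring binding to whole donor loops. Keep checking mature antibody binding, and reserve about ten donor antibodies solely for testing.

I'd hold off on animal work until several of those reserved antibodies bind, ideally at low micromolar affinity or better, and then confirm by sorting human naive B cells, which tests natural chain pairings too.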